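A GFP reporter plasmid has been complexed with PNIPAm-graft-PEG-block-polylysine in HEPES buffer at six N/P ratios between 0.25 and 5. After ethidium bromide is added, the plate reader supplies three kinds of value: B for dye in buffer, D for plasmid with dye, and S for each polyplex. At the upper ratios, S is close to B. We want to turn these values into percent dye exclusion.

The natural first attempt is to take 100 × (S − B)/(D − B) as the signal remaining. To see why it fails, consider where the light originates.

The reference contains background plus fluorescence F from intercalated dye, so D = B + F. A polyplex retains a fraction a of F. However, this copolymer can quench the background by a fraction q, around 0.25, even without DNA. Hence S = (1 − q)B + aF.

Setting S = B gives a = qB/F, which exceeds zero whenever quenching occurs. If F were twice B, apparently perfect exclusion could hide 12.5% accessibility.

We therefore need to measure (1 − q)B directly, especially as 0.25 is a preliminary value. At all six polymer concentrations, put identically handled polymer and dye, without plasmid, on the sample plate. Calling each reading P gives

a = (S − P)/(D − B).

Exclusion is 100 × (1 − a) percent. We have assumed that bound polymer quenches like free polymer and spares intercalated dye, so confirm binding by gel retardation. Compactness needs separate light scattering measurements.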